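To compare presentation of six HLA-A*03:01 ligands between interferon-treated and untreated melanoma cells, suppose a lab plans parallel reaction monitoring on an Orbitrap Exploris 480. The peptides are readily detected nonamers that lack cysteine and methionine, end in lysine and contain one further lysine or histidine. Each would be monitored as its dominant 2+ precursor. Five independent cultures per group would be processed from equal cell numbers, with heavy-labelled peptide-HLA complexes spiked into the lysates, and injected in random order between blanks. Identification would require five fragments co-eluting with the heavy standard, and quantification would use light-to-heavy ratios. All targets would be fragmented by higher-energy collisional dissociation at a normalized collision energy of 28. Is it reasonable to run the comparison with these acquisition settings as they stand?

What I would be measuring is fragment signal from each endogenous peptide divided by the same signal from its heavy twin. A setting matters if it shifts that ratio between groups or leaves too few fragments to measure it.

The fixed collision energy is the first thing I want to test. With two basic residues and two protons, these precursors may hold their charge fairly tightly and fragment less readily than typical tryptic peptides. But lysine and histidine sequester protons less strongly than arginine, and 28 is an ordinary energy for doubly charged nonamers, so I expect usable backbone cleavage. Tuning might improve individual signals, which would matter near the detection limit, but these ligands are readily detected. Light and heavy forms also fragment alike, so inefficiency cancels in the ratio. If a peptide gave too few fragments, its standard would expose that, and it would not pass as biological absence.

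Could signal be hiding in another form? Without cysteine or methionine, the main routes to variable oxidation are gone. Some peptide will be triply charged, and that share could vary with the matrix, but the co-eluting standard will partition identically.

Could something else supply the signal? Interferon changes the peptide background, but an interfering species is very unlikely to reproduce five fragments at high resolution and the standard's retention time. A normal heavy residue separates the 2+ precursors by about 3 to 4 m/z, enough for ordinary narrow isolation. Trace unlabelled peptide in a standard would co-elute perfectly, but it is a small, constant addition that matters for barely detectable ligands under a huge spike, and it cannot create a group difference. Blanks and random order cover carryover and drift.

Interferon should also raise total HLA, which could reduce fractional capture or increase ion suppression. Because the standards enter the lysate as intact complexes, they share those losses. Equal cell numbers then make the result an amount per cell, with any rise in HLA properly counted as part of the change in presentation.

I find nothing here that should distort the comparison or justify tuning each peptide first. I would run it with the acquisition settings as they stand.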